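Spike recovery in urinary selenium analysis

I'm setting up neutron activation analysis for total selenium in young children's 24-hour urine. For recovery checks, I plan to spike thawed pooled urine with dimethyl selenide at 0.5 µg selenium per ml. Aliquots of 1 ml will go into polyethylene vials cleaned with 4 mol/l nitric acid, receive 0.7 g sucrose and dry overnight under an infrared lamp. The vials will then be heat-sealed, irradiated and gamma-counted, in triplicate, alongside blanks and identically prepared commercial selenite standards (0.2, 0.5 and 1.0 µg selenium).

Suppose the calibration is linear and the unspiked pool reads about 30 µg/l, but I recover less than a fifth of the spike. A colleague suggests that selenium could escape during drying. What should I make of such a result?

Neutron activation responds to selenium atoms regardless of their chemical form, so I first ask whether the spike was still there when the vial was sealed. Dimethyl selenide boils at roughly 57°C and escapes readily from water. Overnight under an infrared lamp, I would expect most of it to leave, with some lost even during mixing. Sucrose might trap a little as it dries, but much would be gone before then. That easily accounts for a loss above 80%. The selenite standards are nonvolatile, so their calibration would remain linear.

Could the children's own selenium escape in the same way? Urinary selenium is mainly in nonvolatile forms, including selenosugars and variable amounts of trimethylselenonium, while dimethyl selenide leaves the body chiefly in breath. Some volatile selenium can form during storage, but most of the native selenium would have to convert to match this loss, which is unlikely in promptly frozen urine.

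I also notice that 30 µg/l gives only 0.03 µg per vial, well below the lowest standard. That makes the native value less certain, but it cannot explain over 0.4 µg missing from the spike.

So I think your colleague is right about evaporation, but the result reflects an unsuitable spike and doesn't show that native selenium is being lost. I would not correct the 30 µg/l for this recovery or reject the method. I would repeat with selenite and, ideally, trimethylselenonium or a selenosugar, including additions near the native concentration, and expect close to full recovery. I would also extend the standards below 0.03 µg to check that this level is quantifiable. To test native retention directly, I would run a certified urine reference material or compare the pool with closed-vessel digestion followed by ICP-MS.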